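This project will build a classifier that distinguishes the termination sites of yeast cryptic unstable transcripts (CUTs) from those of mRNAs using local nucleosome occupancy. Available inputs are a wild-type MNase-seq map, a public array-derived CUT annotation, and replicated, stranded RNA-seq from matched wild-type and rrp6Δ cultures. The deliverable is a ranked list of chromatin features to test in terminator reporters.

Training labels will be verified before fitting, since stable transcripts labelled as CUTs could make 3′ depletion appear common to both classes and distort its rank. We will normalise RNA coverage per ten million mapped reads, average replicates, and compute (rrp6Δ + 1)/(wild type + 1) per base. Only entries with a sustained rise of about twofold or more will serve as CUT examples. Occupancy will be plotted separately for all, confirmed and unconfirmed entries, and features concentrated in the last group will not be treated as CUT properties. Rankings will be rechecked at neighbouring thresholds.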